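A shortened DNA-unwinding enzyme that works without added ATP might be taken to need no fuel. It should, however, be dialysed further and retested with and without ATP. The likely explanation is that nucleotide travels with the protein through purification and powers the supposedly unfuelled reaction.

In bacterial iron assays, the extra supply comes from the medium. Casamino acids, added as nourishment, can also deliver iron, so cultures without a test carrier grow well and conceal its benefit. Both experiments appear to compare something with nothing when the control has, or probably has, a supply of its own.

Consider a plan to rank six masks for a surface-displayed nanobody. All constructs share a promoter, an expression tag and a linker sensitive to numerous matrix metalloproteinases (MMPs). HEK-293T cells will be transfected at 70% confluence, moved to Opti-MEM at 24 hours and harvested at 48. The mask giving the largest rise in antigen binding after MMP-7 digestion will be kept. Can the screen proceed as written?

The ranking depends on the undigested samples having escaped proteolysis. Yet the host surrounds the nanobody as the medium surrounds the bacteria, and its effect, like the carried-over fuel, would persist into the assay. Early cleavage would compress every rise, and all six masks might be rejected. No later dialysis or medium change can rejoin a linker.

HEK-293T is not poor in MMPs. It expresses MMP-2 and -11 and the membrane-anchored MMP-15, -16 and -17, and can activate such constructs almost completely. Because laboratories disagree about the extent, pilot one mask beside a length-matched version cut by 3C protease. Normalise to expression and calculate leak as (undigested − mock)/(unmasked − mock).

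Excess leak with the MMP linker implicates the host. Marimastat lowers this background without abolishing it, whereas deletion of all five genes can abolish it. In that event, obtain a sequenced knockout clone, confirm that it makes unmasked nanobody normally, and rank the masks once the two linkers leak equally.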